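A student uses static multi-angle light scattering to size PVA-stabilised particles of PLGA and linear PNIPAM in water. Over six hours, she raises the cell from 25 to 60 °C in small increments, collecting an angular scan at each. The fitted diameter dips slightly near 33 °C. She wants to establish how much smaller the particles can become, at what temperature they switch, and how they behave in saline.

She should measure shrinkage with one rapid temperature jump and find the switching temperature separately.

**1. How should she run the two measurements?**

She should size the sample at 25 °C, heat it without stops to 60 °C at about 10 °C/min or faster, and scan after roughly 30 seconds. The percentage reduction is 100 × (1 − hot diameter/cold diameter), quoted with the rate achieved inside the cell. After confirming recovery at 25 °C, she can locate the transition using single degrees from 30 to 36 °C, then 38, 40 and 60 °C.

**2. Why is her six-hour run insufficient?**

Without crosslinks, the hot size depends on how fast the transition was crossed, whichever instrument measures it. Gradual warming can turn a possible halving into a slight dip. Extra holding time in water is unlikely to close that gap.

**3. What changes in saline?**

Hot PNIPAM may aggregate for hours, so she should scan promptly and report the medium and time since heating. Salt behaviour is untested for these blends, so she needs a water control alongside.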